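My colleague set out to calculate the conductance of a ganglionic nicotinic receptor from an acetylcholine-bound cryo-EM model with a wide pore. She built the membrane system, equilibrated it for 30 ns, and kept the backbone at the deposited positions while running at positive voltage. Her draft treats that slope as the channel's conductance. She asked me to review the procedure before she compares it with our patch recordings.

Open-pore cryo-EM models can still have constricted lateral fenestrations, the extracellular gaps through which many ions enter. Freezing them can reduce inward current severalfold while outward current looks right, so her calculation could match experiment and hide false rectification. Relaxation can take over half a microsecond, and it should come before the restrained runs.

1. Hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate freely for 25 ns.
2. Most importantly, run about four 1 µs replicates without voltage or backbone restraints. Retain acetylcholine with distance restraints near 0.25 kcal/mol/Å².
3. Follow each domain's RMSD, pore hydration, and the pore, apical and fenestration radii. Drop everything before they plateau.
4. Before seeing any currents, pick at least two later snapshots with wet pores and typical fenestrations.
5. Restrain each backbone to its own snapshot at 5 kcal/mol/Å². Keep the deposited model as a control.
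6. Apply 0, ±100 and ±250 mV through E = V/Lz, with Lz the box height. Use at least three 150 ns replicates per voltage, and extend them if crossings are rare.
7. Divide net transferred charge by time. Fit inward and outward slopes separately, and compare both, and their ratio, with the recordings.

If unexpected rectification remains, she should sort ions by lateral or apical route and look for those that reach the vestibule but return through the pore. Rectification that vanishes with the transmembrane domain alone implicates the removed domains, although that construct overestimates conductance. Mutating charged residues along the route offers an experimental test.

She should expect partial improvement, and outward conductance may overshoot. The evidence is narrow, which makes her control important. Collapsed frames are unusable. If the pore always collapses, restraining only the pore during relaxation is a sensible but untested fallback.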